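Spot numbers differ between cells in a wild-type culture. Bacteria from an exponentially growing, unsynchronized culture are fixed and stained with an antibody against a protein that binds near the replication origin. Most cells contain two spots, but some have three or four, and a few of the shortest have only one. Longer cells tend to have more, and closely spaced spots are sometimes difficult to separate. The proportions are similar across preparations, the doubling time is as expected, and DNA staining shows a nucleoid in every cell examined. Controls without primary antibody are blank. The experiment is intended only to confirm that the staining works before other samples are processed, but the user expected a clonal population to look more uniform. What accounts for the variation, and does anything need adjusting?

The variation is normal, and nothing needs adjusting. The cells are genetically identical, but an unsynchronized culture contains every stage of the cell cycle, and a protein bound near the origin reports roughly how many separate origins each cell had when it was fixed.

A short, newborn cell may have one origin, or two that have not yet moved apart, and so shows one spot. The origin is copied at the very start of replication and the copies separate well before division, so cells spend much of their lives with two spots. In many bacteria, the next round begins before the cell divides, giving four origins in the longer, older cells. Three spots usually means that one pair has separated while the other still overlaps. Conventional fluorescence microscopy cannot resolve objects closer than about 250 nm, and antibody labeling is rarely complete, so spot counts somewhat underestimate origin numbers.

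The increase in spot number with cell length is therefore good evidence that the stain is working. Reproducible proportions, the expected doubling time and a nucleoid in every cell all fit a healthy culture. The blank controls show that the spots do not come from the secondary antibody or autofluorescence, although they do not by themselves test the primary antibody's specificity. For this preliminary check, the expected pattern is enough to proceed.

The other samples can be processed with the same protocol, keeping the medium, temperature, harvest density, fixation and exposure constant, and including wild type in each batch. Scoring about 200 to 300 cells per sample, with a fixed rule such as counting two spots only when two intensity peaks are visible, will give a useful distribution. It is worth recording cell length as well, because a sample that grows more slowly or divides later can have different spot counts without any segregation defect. The present images can serve as the first wild-type reference.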